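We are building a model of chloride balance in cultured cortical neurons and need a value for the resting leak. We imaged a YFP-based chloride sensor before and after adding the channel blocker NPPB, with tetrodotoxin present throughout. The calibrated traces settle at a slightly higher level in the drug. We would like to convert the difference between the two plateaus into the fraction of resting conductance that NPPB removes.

Begin with what sets a plateau. For chloride conductance g, cell volume v, Faraday's constant F and net extrusion rate J,

d[Cl]in/dt = g(Vm − ECl)/(Fv) − J.

At steady state, g = FvJ/(Vm − ECl). Therefore,

g₂/g₁ = (J₂/J₁) × (Vm − ECl)₁/(Vm − ECl)₂.

The plateaus alone cannot give your fraction, because the blocker may change membrane potential, Vm. Suppose it halves g but depolarizes the cell, widening the driving force from 5 to 15 mV. Influx initially grows by half, and chloride climbs. Assuming constant voltage would give you a negative blocked fraction.

First establish that the climb is chloride. Repeat with gluconate replacing all but about 8 mM of bath chloride. Disappearance supports influx, while persistence suggests acidification or optical interference. Check with a pH indicator too.

Then measure Vm and the reversal potential ECl through gramicidin perforated patches, with and without NPPB. Estimate J independently in both conditions, since NPPB is nonspecific. The voltage explanation remains unproven, so test whether clamping Vm prevents the climb before building it into your model.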